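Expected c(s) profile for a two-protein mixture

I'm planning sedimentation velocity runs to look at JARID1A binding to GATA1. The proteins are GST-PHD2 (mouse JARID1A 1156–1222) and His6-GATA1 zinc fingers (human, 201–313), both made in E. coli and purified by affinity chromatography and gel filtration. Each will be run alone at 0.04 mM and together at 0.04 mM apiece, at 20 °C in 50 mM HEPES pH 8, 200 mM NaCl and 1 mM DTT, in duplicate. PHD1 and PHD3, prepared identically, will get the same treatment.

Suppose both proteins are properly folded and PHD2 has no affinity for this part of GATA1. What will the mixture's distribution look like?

Picture what each molecule meets once you mix them. At 40 μM, GST-PHD2 is already paired through its tag, forming a dimer of roughly 68 kDa that persists through loading, temperature equilibration and the run. The GATA1 fragment, roughly 14 kDa, keeps colliding with it. As the dimers sediment, they travel through a solution of slower GATA1, so any real attraction would have hours to show itself.

Could GATA1 stick to GST instead? To shift the profile appreciably at these concentrations, it would need a dissociation constant of roughly a few hundred micromolar or tighter. The fragment is basic, but 200 mM NaCl screens casual electrostatic contacts, and there is no particular reason to expect a binding site on GST. Your PHD1 and PHD3 fusions carry the same tag, so such binding should also show there. The tag's effect on sedimentation is already captured by the run of GST-PHD2 alone.

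Over those hours at pH 8, the DTT also slowly oxidises, which could expose the zinc fingers to disulfide formation. However, their cysteines are protected by bound zinc, there is no strong chelator, and fresh DTT in a sealed cell should last adequately. Both proteins should still be folded when measured.

You should therefore see two resolved peaks, essentially the sum of the individual profiles: GATA1 at roughly 1.5 S and dimeric GST-PHD2 at roughly 4 S. Each should keep its position and area, with no new faster species or loss of the slow peak. Any minor species in the individual runs will carry over. The GST-PHD2 peak will be considerably larger despite equal molarity, because it contributes more mass and absorbance. The mixture's A280 will be roughly 3 in a 12 mm cell, so use 3 mm centrepieces or interference optics to keep the areas additive.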